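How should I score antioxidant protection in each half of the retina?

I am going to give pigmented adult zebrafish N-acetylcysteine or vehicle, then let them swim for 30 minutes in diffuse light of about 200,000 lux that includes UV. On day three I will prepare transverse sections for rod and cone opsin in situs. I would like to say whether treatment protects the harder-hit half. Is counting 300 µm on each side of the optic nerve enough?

Those counts can test protection at two sites, but they would lead you to name the wrong half for rods. The nerve head is in the ventral half. In this lesion model, windows beside it show rod loss only dorsally, yet from the arc midpoint the central band stretches around three times farther ventrally. Most likely the bulk of it falls between the two landmarks.

Score both groups like this:

1. Image the whole section, including both retinal margins.
2. Trace the arc between the margins and place the divider at half its length. This is the step your claim depends on.
3. Mark the rod lesion where rhodopsin in situ signal is reduced by at least 50%. Rod loss is partial and graded, so keep that threshold for every fish.
4. Mark separate borders for each cone subtype. UV cone damage, for instance, is much broader and mainly dorsal, with a substantial ventral part that your ventral window would miss.
5. Measure along the arc how far each lesion extends on either side of the divider.
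6. Divide each distance by the half-arc length and multiply by 100.
7. Compare antioxidant with vehicle for each subtype and half. A lower value means a shorter lesion, so do not report it as a percentage of cells saved.

You might ask whether this is guaranteed to work. You can count on it to compare equal halves, and the disagreement with nerve-side counts does occur under the conditions you describe. It isn't established for other lamps or strains. If yours differ, a check worth trying is to mark rod borders once on sections containing the nerve, calculate both extents from the nerve and again from the midpoint, and see whether the more damaged side flips.

Make extent from the midpoint your primary outcome, and test the antioxidant on that.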